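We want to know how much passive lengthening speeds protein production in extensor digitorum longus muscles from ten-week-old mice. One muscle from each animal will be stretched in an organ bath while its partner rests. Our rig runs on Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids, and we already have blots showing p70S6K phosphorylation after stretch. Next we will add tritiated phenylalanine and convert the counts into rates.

Start with where the counts come from. A muscle incorporating phenylalanine at rate R for t hours, from medium carrying B cpm per nmol, accumulates A = R × B × t cpm per mg protein. Hence R = A/(B × t). Abundant phenylalanine keeps the internal pool's specific activity close to B.

R reflects actual translation, which depends on both signaling and the conditions the bath provides. A blot reports only signaling. In your supplemented buffer, stretch can activate mTOR without detectably raising R, so your blots cannot validate the bath. High-glucose DMEM supports both responses, which leads to this procedure.

1. Mount muscles in DMEM with 25 mM glucose at 37 °C under 95% O₂/5% CO₂. Set optimal length, about 13.5 mN passive tension.
2. Preincubate for 30 minutes, and renew the medium every 30 minutes throughout.
3. Stretch intermittently by 15% for 90 minutes, leaving partners at optimal length.
4. For the last 30 minutes, use DMEM with 2.7 mM total phenylalanine, counting the 0.4 mM already present, and 10 µCi/mL ³H-phenylalanine. Count an aliquot to obtain B.
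5. Remove free label by rinsing three times in ice-cold PBS, homogenizing in 10% trichloroacetic acid, and washing the pellet at least five times.
6. Dissolve it in 0.15 M NaOH at 55 °C for one hour. Measure counts and protein to obtain A, then calculate R with t = 0.5.

Pilot this first, confirm that stretch raises R, and plan animal numbers from that difference and its variance. Repeat your blots in DMEM so both endpoints describe the same conditions.

The evidence comes from one laboratory, and a small response in buffer remains possible. DMEM has more amino acids, plus vitamins, but the ingredient that matters is unknown, so no single supplement is a dependable substitute.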